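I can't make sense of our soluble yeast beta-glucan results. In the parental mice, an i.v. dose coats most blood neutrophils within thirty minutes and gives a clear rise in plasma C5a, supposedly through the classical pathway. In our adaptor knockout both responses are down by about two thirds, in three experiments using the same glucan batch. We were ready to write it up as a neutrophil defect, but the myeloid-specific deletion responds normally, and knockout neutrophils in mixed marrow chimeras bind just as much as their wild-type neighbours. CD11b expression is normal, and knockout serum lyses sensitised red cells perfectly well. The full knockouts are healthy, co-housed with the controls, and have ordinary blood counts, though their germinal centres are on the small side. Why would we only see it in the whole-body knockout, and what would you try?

Your knockouts probably lack enough anti-glucan antibody. Soluble glucan needs it to trigger the classical pathway, and the small germinal centres hint at a B cell or T cell help defect. Myeloid deletion spares antibody production, mixed chimeras share wild-type antibody, and sensitised red cells bring their own.

Try a serum swap. Incubate washed cells of each genotype with glucan and fresh serum from each for 30 minutes at 37°C, avoiding EDTA, then measure binding and C5a. The defect should follow the serum. Check anti-glucan IgM and IgG subclasses by ELISA alongside total immunoglobulin, since normal totals can hide a shortage of the subclasses that fix complement.

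Then rescue with heat-inactivated wild-type serum added to fresh knockout serum, using glucan-adsorbed serum as the control. Confirm in vivo by giving both genotypes the same serum pool before glucan or vehicle. If the gap closes, the adaptor is not required for these responses when suitable antibody is available. If titres are normal and rescue fails, compare C3 deposition on immobilised glucan, since haemolysis can miss alternative or lectin pathway defects.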